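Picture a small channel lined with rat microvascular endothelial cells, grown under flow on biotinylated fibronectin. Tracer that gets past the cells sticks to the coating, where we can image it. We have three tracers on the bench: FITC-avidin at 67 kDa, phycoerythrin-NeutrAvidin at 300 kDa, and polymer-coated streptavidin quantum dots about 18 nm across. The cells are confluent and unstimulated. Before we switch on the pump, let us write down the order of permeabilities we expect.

Put the dots first, avidin second and the large protein last. Size predicts permeability only among tracers that share a route, so assign routes first. Both proteins squeeze through junctions, which favor the smaller one. These dots appear to cross the cell bodies, using far more surface, and their apparent permeability can be about four times avidin's. Ranking them last could leave you more than tenfold too low. The evidence covers one cell type and one dot formulation, so look for diffuse deposits, then remove the cells to confirm that the dots reached the coating.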